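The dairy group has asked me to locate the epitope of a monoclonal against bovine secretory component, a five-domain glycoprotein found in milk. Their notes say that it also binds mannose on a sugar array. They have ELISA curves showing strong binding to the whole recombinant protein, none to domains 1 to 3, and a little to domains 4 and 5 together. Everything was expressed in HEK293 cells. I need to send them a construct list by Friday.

The usual move would be to split domains 4 and 5 and forget the rest, but that could throw away the answer. A domain can bind as well as the whole protein even when a larger piece containing it is blank. Using one host throughout offers no guarantee. The evidence comes from few antibodies and the mechanism is uncertain, so I cannot predict which domain will react.

My list therefore starts with all five single domains, purchased where available. I will run them on the same plates as the two larger pieces and the whole protein. I want two control antibodies per domain if I can get them, since one working control says little about another epitope. Our monoclonal stays in its original isotype.

Next I need to know whether sugar matters on this protein. I will compare untreated, mock-incubated, PNGase F-treated and denatured, reduced samples. If unfolding spares binding and digestion lowers it, glycans are implicated. Leftover signal could just be incomplete digestion.

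The array result tempts me to consider only oligomannose, but a mannose binder can still need complex glycans. I will make the antigen in GnTI-deficient cells, check that its mass is lower, and see whether binding weakens.

In whichever domains react, I will eliminate every N-linked site in turn, complex ones included. Each mutant's titration area gets divided by the wild-type area. Low values give me candidate contacts, and high ones may mean I have removed a shield. Site-specific mass spectrometry will show whether the candidates carry the expected class.

Then comes the deciding experiment. I will put the candidate mutations into whole secretory component, singly and jointly, and also delete the region. If nothing changes, my hit may be incidental or other sites may substitute. Without that confirmation, I can report only binding to an isolated domain and a probable glycan contact.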